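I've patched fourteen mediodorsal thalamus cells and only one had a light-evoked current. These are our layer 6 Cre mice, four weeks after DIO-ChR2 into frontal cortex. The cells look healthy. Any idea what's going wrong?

My best bet is that few MD-projecting neurons express ChR2. If your line is Ntsr1-Cre, it labels layer 6 well in sensory cortex, but in medial prefrontal cortex it can instead label layer 5a cells that project to nucleus accumbens. This varies between labs, and labeling can also be mainly layer 6, so check yours. Before patching more, confirm your founder line, section an injected brain, counterstain layer 6 with FoxP2, and examine the immunostained ChR2 tag in cortex, MD and accumbens. That separates the main causes:

1. Few deep cortical cells suggests poor layer 6 Cre coverage or a failed injection. Mid-depth cells with dense accumbens axons point to the driver. Confirm the genotype and track, then try the same virus in somatosensory cortex. If it works there, switch to Syt6-Cre or Foxp2-Cre, checking expression in a pilot.

2. Bright layer 6 with few axons where you patched suggests a topographic mismatch. Record within the fluorescent terminal field, ipsilateral to the injection.

3. Dense axons around silent cells points to stimulation or detection. Layer 6 synapses have low release probability and facilitate, so try ten 2 ms pulses at 10 to 20 Hz, using 470 nm at roughly 10 mW/mm². Hold at −70 mV in 2 mM calcium and average 10 to 20 sweeps. Omit TTX initially, and verify light delivery by recording a photocurrent from a labeled cortical cell.

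If you need data soon, CaMKII-driven ChR2 in the same region should give reliable MD responses, although it can also recruit layer 5 inputs.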